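In dissociated cortical neurons, cleaving one SNARE with a toxin light chain expressed for one to two days only about halves bouton FRET between N-terminal tags on the other two. By lifetime imaging at near-endogenous acceptor expression, the bound fraction falls from about 30–35% in toxin-free boutons to about 12–16%, while axon shafts fall to about zero. Treated boutons therefore remain hotspots. It is tempting to use them as a zero-binding control, but that would subtract a signal about as large as the normal bouton-minus-shaft difference. Reading these hotspots as readiness to release is also a mistake, since they persist when release is blocked.

The shaft signal disappears because it comes from post-fusion (cis) complexes, which exocytosis supplies. C-terminal tags on syntaxin and VAMP2 report these complexes, and with botulinum toxin E (BoNT/E) their signal falls to about zero in boutons too.

The remaining N-terminal signal likely comes from pre-fusion binary complexes of the two uncleaved SNAREs. However, three-SNARE complexes that resist cleavage or contain a cleaved fragment would look the same. Loss of substrate immunostaining and shaft FRET shows that the toxin worked on the bulk pool, but excludes neither alternative. Calling the remainder binary requires something more, such as persistence in a knockout of the third SNARE.

The pattern holds for syntaxin/VAMP2 with BoNT/E, SNAP-25/VAMP2 with the syntaxin-selective BoNT/C1α-51, and SNAP-25/syntaxin with tetanus toxin. Resting, toxin-free pancreatic β cells show essentially no binding for either VAMP2 pair, and only about 5% for SNAP-25/syntaxin. Persistence after toxin is unproven in slices, in vivo or over longer treatments, so allow for it there.

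By default, take your zero from donor-only boutons. To estimate the pre-fusion pool in untreated neurons, a workable recipe is to subtract the adjacent shaft's bound fraction from each bouton's, at near-endogenous acceptor expression. Expect about 10–14 percentage points on average, with wide scatter between boutons. This assumes equal cis levels in bouton and shaft.

To check your preparation, image your N-terminal pair after 1–2 days with and without the light chain, at matched acceptor expression, alongside a donor-only sample. Treated shafts should fall to the donor-only level; otherwise, troubleshoot cleavage. If untreated shafts are already low, as they can be in slice cultures, confirm cleavage by immunostaining instead. If boutons also fall to the donor-only level, there is no detectable remainder to allow for. If they stay clearly higher, keep donor-only as your zero and report the remainder as toxin-resistant FRET.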